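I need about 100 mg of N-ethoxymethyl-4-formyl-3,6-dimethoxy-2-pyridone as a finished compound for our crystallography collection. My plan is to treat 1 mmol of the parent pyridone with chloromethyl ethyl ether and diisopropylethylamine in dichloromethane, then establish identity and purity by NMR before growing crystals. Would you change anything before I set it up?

Keep your plan. Conditions for this aldehyde need rethinking when the goal is its O-ether, particularly for a later LDA-mediated addition to a ketone. Silver carbonate in benzene unexpectedly delivers only the N-isomer, whose derivative fails in that addition, so such routes use the amine base in DMF.

You want the N-substituted compound itself, with no chemistry to follow. Diisopropylethylamine in dichloromethane favours it by roughly four to one, and moving to DMF would make your target the minor product.

Take up the 1 mmol of pyridone in about 3 mL of dry dichloromethane. Add 2 mmol of the amine, followed by 3 mmol of chloromethyl ethyl ether, using the containment appropriate to a volatile carcinogen. Stir at room temperature and monitor by TLC. After an aqueous bicarbonate wash, remove the minor O-ether on silica.

In your characterisation, expect the methylene attached to nitrogen at around 71–78 ppm, with HMBC correlations from its protons to both ring carbons flanking that nitrogen. Go ahead in dichloromethane and use the major isomer for your crystallisations.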